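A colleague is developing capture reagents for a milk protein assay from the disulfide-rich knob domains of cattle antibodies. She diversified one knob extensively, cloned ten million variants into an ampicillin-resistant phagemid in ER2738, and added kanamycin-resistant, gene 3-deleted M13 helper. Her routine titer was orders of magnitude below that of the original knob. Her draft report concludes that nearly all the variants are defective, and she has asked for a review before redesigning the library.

Calling the variants defective could discard a useful library. Titer reflects the whole culture, and a harmful minority might depress it by spreading through the F pili of ER2738. This explanation is unconfirmed, and its relevance to knobs needs checking. She should superinfect a half-and-half mixture of original and library cells. Merely unproductive variants would leave about half the original yield, whereas suppression would leave far less.

Before redesigning, she should package the same pool in cells without F pili. That means establishing helper DNA in DH5alpha, making those cells electrocompetent, and introducing library plasmids purified from a culture that never received helper. Thirty million transformants should preserve roughly 95% of evenly represented clones. After recovery, the cells need a night at 32°C in a non-baffled flask with 50 µg/mL ampicillin and 70 µg/mL kanamycin.

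She still needs F-positive cells to titer the supernatant and recover selected phagemids, whose DNA then returns to the DH5alpha producer each round. Even if the yield rebounds, folding and display require their own tests.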